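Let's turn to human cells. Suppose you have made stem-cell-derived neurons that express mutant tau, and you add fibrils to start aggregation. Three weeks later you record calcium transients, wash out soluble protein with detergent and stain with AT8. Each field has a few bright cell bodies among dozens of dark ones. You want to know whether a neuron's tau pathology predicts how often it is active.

Your most important move is to compare those dark cells with unseeded neurons expressing the same tau. Why? In P301S transgenic mouse neurons, extraction can erase widespread staining caused by seeding. If half your dark cells are as impaired as the bright ones, the difference you measure is halved.

That staining pattern has limited support, and laboratories disagree about functional effects, so test both in your human cells. Fix seeded and unseeded wells in 4% paraformaldehyde, permeabilise only afterwards, and stain for AT8 and a neuronal marker.

Can you tell the wells apart? Then leave recorded wells unextracted and set thresholds from the unseeded neurons. Blind to activity, sort cells into those with inclusions, those with early diffuse or punctate pathology, and those at baseline throughout.

Are both wells bright, as can happen with viral overexpression? Then identify inclusions with MC1, pFTAA or extraction, and leave out the early class.

Either way, if negative neighbours behave abnormally, you have two explanations to consider: pathology you missed, or input from an altered network.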